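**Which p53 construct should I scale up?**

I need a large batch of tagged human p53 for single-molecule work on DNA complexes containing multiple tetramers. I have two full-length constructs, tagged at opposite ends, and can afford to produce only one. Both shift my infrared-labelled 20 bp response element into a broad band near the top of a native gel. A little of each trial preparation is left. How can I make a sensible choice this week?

Most people would crosslink both preparations, stain an SDS gel and pick the stronger ladder. However, p53 can make that ladder without DNA, so you could end up selecting empty oligomers.

Keep your labelled duplex in the reaction and scan the gel before staining it. Glutaraldehyde is a poor reagent for duplex DNA, yet the probe can remain with lightly fixed p53 in SDS.

For each construct, use at most 2.5 µg protein and 250 ng DNA in 50 µl. After 15 minutes at 25°C, give it 20 minutes in 0.025% fresh glutaraldehyde. Load it unheated in SDS buffer on a 4–12% MOPS gel, and run at 4°C and 150 V for around 3.5 hours.

Locate the tetramer near 260 kDa and the double tetramer 200–250 kDa higher. Prefer the construct whose upper bands carry more dye relative to protein stain and keep it against nonspecific competitor. Include protein-only and binding-defective controls. This compares relative loading only, and the fraction retained is unknown, so confirm competition on a native gel before scaling up.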